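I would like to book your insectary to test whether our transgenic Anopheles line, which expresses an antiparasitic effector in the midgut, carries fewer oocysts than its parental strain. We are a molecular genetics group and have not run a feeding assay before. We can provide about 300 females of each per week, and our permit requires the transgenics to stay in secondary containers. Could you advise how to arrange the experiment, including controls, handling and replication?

I would feed both lines side by side on the same infectious blood, in at least three independent feeds. Your numbers are ample.

1. Send us your permit first, so we can confirm containment and dates.
2. Rear both lines identically. Include non-transgenic siblings if possible, to control for genetic background.
3. Start with a practice feed on uninfected blood, inside the secondary containers.
4. Use three coded cups of 50 females per line, aged 3 to 5 days and starved overnight. Box both lines alike, with the same lighting, and rotate positions. Darkness around the feed can raise P. falciparum oocyst counts, at least in An. coluzzii, so darker boxes for the transgenics could hide your effector's benefit.
5. Feed for 15 to 20 minutes, remove unfed females and record deaths.
6. Dissect 50 per line, blind, around day 8 for P. falciparum.
7. Compare prevalence and oocyst counts using mixed models, with feed and cup as random effects.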